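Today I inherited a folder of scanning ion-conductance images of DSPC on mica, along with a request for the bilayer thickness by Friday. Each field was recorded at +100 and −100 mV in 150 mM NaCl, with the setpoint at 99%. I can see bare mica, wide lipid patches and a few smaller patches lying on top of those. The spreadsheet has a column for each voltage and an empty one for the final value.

The pipette's hovering distance depends on the charge beneath it, peaking near zero and dropping for either sign. Nearly neutral DSPC will therefore look too tall against charged mica even if I average both voltages. Subtracting the columns gives me something almost proportional to charge contrast, but no thickness.

I'll use the upper patches instead. I'll level on the lower bilayer and measure the lipid-to-lipid step, where the standoffs cancel, checking that it disappears in the difference image. Height above the mica itself would need a modelled standoff correction or atomic force microscopy.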